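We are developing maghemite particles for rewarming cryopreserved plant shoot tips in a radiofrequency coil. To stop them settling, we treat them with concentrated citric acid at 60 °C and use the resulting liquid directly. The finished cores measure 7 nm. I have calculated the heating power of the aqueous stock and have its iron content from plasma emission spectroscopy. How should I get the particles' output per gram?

Measure how much magnetic oxide the finished stock contains. Warm citric acid often leaves about half the iron as complexes or tiny fragments, which spectroscopy counts although they barely heat.

Run a frozen aliquot of known volume in a magnetometer to 5 T, remove the diamagnetic background and extend the high-field straight line back to zero field. Divide that intercept by about 50 A·m²/kg, an assumed value suited to your cores, to obtain oxide mass. Scale to the heated volume and divide your power by that mass in grams. Keep total iron as a cross-check.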